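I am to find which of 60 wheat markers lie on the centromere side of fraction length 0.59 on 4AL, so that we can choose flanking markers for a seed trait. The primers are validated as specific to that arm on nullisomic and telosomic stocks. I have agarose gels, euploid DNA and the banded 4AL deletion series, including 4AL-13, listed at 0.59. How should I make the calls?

The usual worry in wheat is amplification from the other two subgenomes, but the primer validation disposes of that.

What bothers me is the temptation to take one line off the shelf and treat it as empty of everything its catalogue entry says it has lost. Established stocks have unrecorded quirks, and these turn up looking like results. The liver cancer line HepG2 has almost no RNA for the normally widespread enzyme NSD1, so an uneventful knockdown could suggest that the enzyme is redundant when there was probably little to remove.

My risk runs the other way, with something present that I assume is gone. Although classed as a terminal deletion, 4AL-13 keeps a segment from beyond about 0.85, too small for banding to show. Any of my markers on it would score as proximal, and we might pick a flanking marker from the wrong end of the arm.

I will therefore run at least two independent lines with more distal breaks beside it, one only just past 0.59. A proximal call will require a band in all of them. A band in 4AL-13 that is missing from the longer arms gets retested and placed from the other lines. A larger deletion won't help, since absence there would simply mimic a position between the two breaks. For the final flanking candidates I'll use the whole series, taking each line's content and rank from the marker patterns and treating the printed fraction lengths as provisional.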